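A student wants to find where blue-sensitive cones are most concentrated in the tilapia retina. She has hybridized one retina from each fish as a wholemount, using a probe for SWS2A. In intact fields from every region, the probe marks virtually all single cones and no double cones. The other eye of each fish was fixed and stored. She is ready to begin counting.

Count single cones in the stored, unhybridized retinas, then divide by frame area.

**Why not count the fluorescent cells?** Hybridization seems to detach photoreceptors. Densities can therefore fall, and patchy losses can put the apparent maximum in the wrong place.

**How can unlabelled tissue reveal an opsin's distribution?** Her probe has established that single cones and SWS2A cells are the same population, so recognizing one locates the other.

**How much does hybridization lose?** The evidence is too thin for a general figure. She can compare labelled with morphological densities in corresponding regions, remembering that shrinkage can conceal a deficit.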